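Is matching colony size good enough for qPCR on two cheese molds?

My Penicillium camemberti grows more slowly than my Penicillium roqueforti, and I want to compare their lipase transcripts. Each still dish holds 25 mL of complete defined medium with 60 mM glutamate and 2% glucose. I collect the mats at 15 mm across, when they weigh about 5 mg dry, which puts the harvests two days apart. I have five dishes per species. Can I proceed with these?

Keep collecting both molds at the same small size, and go ahead with the qPCR.

Matching by size fails when mats consume much of a limited amino acid supply, as happens readily in shallow broth containing only a few millimolar. They continue to grow while their metabolism shifts, so you then have to stage them by what is left in the medium.

Your 60 mM glutamate rules that out for mats this small. Each dish starts with 1.5 mmol, or 21 mg of nitrogen. A 5 mg mat holds about 0.5 mg at most, which is only a few percent of the supply. The 500 mg of glucose is also in large excess. You do not need a depletion pilot.

Freeze the mats promptly, treat the RNA with DNase, and include controls without reverse transcriptase. Determine primer efficiencies separately for the two species, and normalize to at least two reference genes that are stable across both. Analyze the five dishes as biological replicates, and state the age of the cultures at harvest.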